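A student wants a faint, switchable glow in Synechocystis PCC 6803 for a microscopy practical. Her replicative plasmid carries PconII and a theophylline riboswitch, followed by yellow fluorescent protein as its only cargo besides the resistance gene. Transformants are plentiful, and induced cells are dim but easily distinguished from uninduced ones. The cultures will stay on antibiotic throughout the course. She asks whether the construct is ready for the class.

Cas9 editing in Synechocystis needs both low leak and enough induced expression to convert roughly twenty chromosome copies.

Question 1. When is PconII therefore a poor choice?

It can supply too little Cas9 for editing, which calls for Ptrc, its leader and riboswitch B.

Question 2. Does that apply here?

It does not. Her plasmid makes a fluorescent protein, so leak cuts nothing and no chromosomes need converting.

Question 3. What should she do?

She should keep the construct and image induced, uninduced and empty-vector cells at identical settings.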